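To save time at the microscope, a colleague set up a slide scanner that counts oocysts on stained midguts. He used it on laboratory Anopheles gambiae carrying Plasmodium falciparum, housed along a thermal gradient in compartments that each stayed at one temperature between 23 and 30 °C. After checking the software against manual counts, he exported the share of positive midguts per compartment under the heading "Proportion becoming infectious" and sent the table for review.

The scanner may count perfectly, but the heading claims something that a midgut image cannot show. Heat acts on the parasite after establishment too, perhaps because oocysts are cleared or never rupture. In the mild compartments, practically every positive midgut foretells positive glands. Beyond 28 °C that link weakens sharply, and at a steady 30 °C he should expect something like six of every seven oocyst carriers never to become gland-positive. That size is not firmly established, so he should measure it.

He can keep the scanner's output as oocyst prevalence, O. From each compartment, he should also examine the glands of 10–60 mosquitoes a day until the positive share is stable, with one-degree spacing and the largest samples at the hot end. Dividing the stable share by O gives the conversion probability, C, whose interval should reflect sampling error in both counts.

The revised table should list O, C and their product, which is the eventual infectious fraction among survivors. O and C each need their own temperature curve. Timing belongs in another column, since the few parasites that succeed in the heat develop quickly.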